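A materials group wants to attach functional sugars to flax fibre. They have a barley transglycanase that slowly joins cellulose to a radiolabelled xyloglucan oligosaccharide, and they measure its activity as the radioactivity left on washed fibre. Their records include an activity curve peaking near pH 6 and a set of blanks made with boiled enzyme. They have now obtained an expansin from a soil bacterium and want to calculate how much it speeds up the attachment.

A quick comparison at pH 6 could label the expansin useless when it helps considerably elsewhere. The reason follows from how the counts accumulate.

While incorporation is linear, retained radioactivity is C = B + vt, where B is the blank, v the rate and t the time. Thus v = (C − B)/t.

As a simple model, write v = kA, where k describes catalysis and A is accessible cellulose. If expansin raises A to A′, the ratio of rates is R = A′/A and their difference is D = k(A′ − A). Every term may depend on pH. The activity curve locates the maximum of kA but contains no information about A′, so R may be 1 at that very peak. Hetero-trans-β-glucanase can behave this way with the expansin EXLX1, gaining most near pH 4.5 and almost nothing at its optimum of 5.5. Evidence beyond that pair is lacking, so R and D must be measured across pH.

1. Choose values on both sides of the peak that retain activity, such as 4.5, 5.5, 6.0 and 6.8, covering the natural wall pH. Verify them in scaled-up mock mixtures.
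2. Run a pilot for up to 24 hours at 22°C to find an enzyme dose and time that are linear throughout.
3. At each pH, wet triplicate 20 mg portions of untreated and alkali-pretreated flax with 20 µL containing 0.4 µg expansin or matched buffer.
4. Add 10 µL containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin, and incubate.
5. Stop with formic acid. Using face protection and alkali-resistant vessels, wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. Rinse overnight, dry and count.
6. Subtract boiled-enzyme blanks and report R and D at every pH, because a small denominator inflates R.
7. Where stimulation appears, confirm that it grows with expansin dose, requires enzyme, survives excess albumin and disappears with a soluble donor.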